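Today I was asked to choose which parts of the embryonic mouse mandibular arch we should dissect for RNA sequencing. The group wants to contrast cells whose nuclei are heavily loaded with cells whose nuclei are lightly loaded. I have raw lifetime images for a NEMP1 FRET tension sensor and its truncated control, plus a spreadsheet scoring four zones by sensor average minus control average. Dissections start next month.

Every gene list will inherit my labels, so I need to trust those scores. They assume that truncation gives the shortest lifetime. Usually it does, but NEMP1 and nesprin-2G controls can read longer than their sensors in mouse embryos. The evidence is narrow and offers no correction, so I'll compare our own means, without calling negative scores compression.

The averages could even scramble the ranking, since a zone rich in fast autofluorescence would look relaxed. I'll fit two exponentials with the instrument response to each full field by Poisson likelihood, check that both are needed, and trim late background consistently. With the fast lifetime and response frozen, I'll fit each envelope's pooled frames and retain just the slow lifetime.

Does the control reach the envelope, and is it level across all four zones? If it follows the sensor, we might be sequencing an imaging artefact.

Before anyone dissects, I also need donor-only embryos, which should read longest, plus stretch and Rho-kinase inhibition. Once inhibition shortens the sensor's lifetime against vehicle, I'll rank zones by that sensor alone and choose those consistently different across embryos.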